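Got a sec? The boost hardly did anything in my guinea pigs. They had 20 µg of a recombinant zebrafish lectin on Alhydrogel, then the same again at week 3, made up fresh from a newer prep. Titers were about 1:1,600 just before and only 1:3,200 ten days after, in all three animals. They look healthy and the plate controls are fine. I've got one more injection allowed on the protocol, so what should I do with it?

Hold the last injection until you've checked the newer prep, which is my first suspect when all three animals respond alike.

1. The boost may have delivered too little intact, adsorbed antigen. Compare both preps on a gel and as ELISA coatings, then spin a freshly mixed dose and assay the supernatant. If adsorption is poor (70 to 80% can be enough), remove any phosphate or citrate by exchanging into Tris saline. Compare endotoxin too, since a dirtier first prep could have inflated priming.

2. The timing may have hidden the boost. At three weeks the primary response is still maturing, so rebleed two to three weeks after boosting.

3. The lectin may be binding sugars on serum antibodies, creating background that masks a rise and that ordinary plate controls miss. Run preimmune and immune sera together, with and without its competing sugar.

Then give 20 to 50 µg of verified, well-adsorbed protein six to eight weeks after the second dose, and bleed 10 to 14 days later. Use the original prep if the new one looks worse. If your mixture has little salt, bring it to about 140 mM NaCl and recheck adsorption, since low salt may weaken responses to some antigens on Alhydrogel despite good binding.

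If everything checks out, the lectin is probably just weak on alum, so use a stronger adjuvant, such as a water-in-oil emulsion, if your protocol permits or can be amended. Titer a test bleed before the final collection, since even modest serum can be useful after affinity purification.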